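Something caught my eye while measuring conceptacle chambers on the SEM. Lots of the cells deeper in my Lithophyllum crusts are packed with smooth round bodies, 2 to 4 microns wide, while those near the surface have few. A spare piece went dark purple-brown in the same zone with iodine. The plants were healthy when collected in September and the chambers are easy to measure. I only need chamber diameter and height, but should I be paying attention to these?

These are almost certainly floridean starch grains, the normal carbon store of red algae, and they won't affect your chamber measurements. Their size, smooth shape and purple-brown iodine reaction all fit. Healthy corallines commonly accumulate starch below the actively growing and photosynthesising surface cells, and plenty of it in September is unsurprising.

You don't need further tests or a change in preparation. Save one representative image, note the iodine result and collection month, and carry on. Abundance varies with season and growth, so I wouldn't use it as a taxonomic character.

For diameter and height, the plane of the break matters much more:

- Measure chambers broken through the pore canal, ideally showing the columella if present, because off-centre breaks underestimate diameter and can distort height.
- Keep the fracture face square to the beam to avoid foreshortening.
- Use internal dimensions, and define height consistently, excluding the pore canal and stating how you treat a raised floor.
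- Keep tetrasporangial, male and carposporangial conceptacles separate, since their dimensions differ.

If the grains ever hide pit connections you want to photograph, soak a spare fragment in household bleach diluted to about 1% hypochlorite for 10 to 15 minutes, then rinse well and dry. This helps empty the opened cells, but also removes soft conceptacle contents.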